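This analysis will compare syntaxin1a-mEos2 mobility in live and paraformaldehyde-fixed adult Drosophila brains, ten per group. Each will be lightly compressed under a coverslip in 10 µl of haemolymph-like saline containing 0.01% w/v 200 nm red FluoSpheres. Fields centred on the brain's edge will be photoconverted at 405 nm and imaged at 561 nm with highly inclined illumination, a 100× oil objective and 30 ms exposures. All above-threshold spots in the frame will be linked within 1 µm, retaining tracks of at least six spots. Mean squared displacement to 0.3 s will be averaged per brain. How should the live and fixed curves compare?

Let's ask what the tracker will see. Single-molecule tracking grew up on cultured cells in clean medium, where nearly every spot is the labelled protein. Here our field straddles the brain's edge, inclined illumination reaches into the saline, and red beads fluoresce under 561 nm without photoconversion.

Are there enough to matter? We have roughly 2 × 10¹⁰ beads per mL, giving tens near focus in a typical field. They diffuse at about 2 µm²/s, moving around 0.5 µm per frame, so our 1 µm linking radius accepts them. They are bright and photostable, so many will last six frames, while mEos2 bleaches quickly. By 0.3 s their mean squared displacement approaches 2.5 µm², against roughly 0.1 µm² or less for syntaxin. Even a few per cent of tracks could rival the protein's contribution, and fixing the brain does not immobilise beads in the saline. Stuck beads would instead pull the average down.

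We should expect both curves to rise steeply and look similar, with the real live-over-fixed difference obscured by bead counts. To recover a higher live curve and a nearly flat fixed one, we should omit the free beads, or mask to the tissue interior and reject bright, long-lived spots.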